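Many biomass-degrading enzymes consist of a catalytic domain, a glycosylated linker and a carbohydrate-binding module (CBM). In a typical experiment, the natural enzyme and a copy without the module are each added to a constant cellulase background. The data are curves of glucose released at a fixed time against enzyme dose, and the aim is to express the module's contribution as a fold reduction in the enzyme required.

The copy without the module still has its linker, now with a free end. That remnant can impair biomass hydrolysis, so the gap between the curves may combine a lost advantage with an added burden.

Let N, T and K be the molar doses at which the natural enzyme, the tailed copy and the linker-free core give identical yields. The experiment supplies T/N, which factors as:

T/N = (T/K) × (K/N)

T/K is the remnant's effect, and K/N is the net gain from CBM and linker together. The usual comparison equals that gain only when T equals K, which soluble-substrate assays cannot establish.

K must therefore be measured. Express the core in the same host, ending a few residues past its final helix, because clipping the fold may lower stability and distort K. Assay all three well below their melting temperatures, span at least a hundredfold in dose, and interpolate at several yields.

The burden can be severalfold, but evidence is sparse and conflicting. Check T/K with replicates under your conditions. If it is reliably above one, give K/N first and T/K alongside.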